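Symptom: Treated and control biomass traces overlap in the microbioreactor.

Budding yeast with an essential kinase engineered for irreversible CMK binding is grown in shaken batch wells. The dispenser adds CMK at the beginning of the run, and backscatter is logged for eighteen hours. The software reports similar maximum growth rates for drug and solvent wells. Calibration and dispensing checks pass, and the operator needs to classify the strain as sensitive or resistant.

**Possible cause:** Kinase activity can begin returning after about one doubling in liquid, so the fitted rate may reflect recovery.

**Remedy:** Classify the strain on agar, where inhibition can persist for days. Spot equal-density threefold dilutions of strain and parent, reaching separate colonies, on 10 µM CMK and solvent plates. Incubate for two to three days at 30°C. Sensitivity means CMK suppresses only the engineered strain. In wells, measure substrate phosphorylation at 15 minutes, or try dispensing every 20–30 minutes.

**Check:** Results elsewhere are inconsistent, so verify inhibition's duration by immunoblot.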